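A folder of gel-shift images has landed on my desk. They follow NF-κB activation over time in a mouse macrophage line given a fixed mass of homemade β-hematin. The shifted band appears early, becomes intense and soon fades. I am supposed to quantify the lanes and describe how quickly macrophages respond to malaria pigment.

These bands arise from cells meeting particles, so the time course partly reflects the synthesis. Rushed precipitation favors nanocrystalline aggregates, which signal harder, sooner and more briefly than the same mass of parasite-sized synthetic crystals. They also roughly triple IFNγ-induced nitric oxide where the larger crystals double it, at least in one line.

Densitometry cannot reveal that. I'll check for sharp diffraction peaks and uniform 0.8–1.0 µm crystals by electron microscopy, remaking the powder if necessary. Then I'll repeat the series beside heme-matched natural pigment, which could prove stronger still.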